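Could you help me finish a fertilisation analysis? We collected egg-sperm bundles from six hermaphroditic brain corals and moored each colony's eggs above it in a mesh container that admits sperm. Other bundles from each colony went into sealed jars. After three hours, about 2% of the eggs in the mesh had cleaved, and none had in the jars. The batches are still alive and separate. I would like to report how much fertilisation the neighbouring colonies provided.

For now, report 2% as an upper bound on outcrossing that could all be self-fertilisation. The eggs met their parent's sperm in the bundles, and subtracting the jars does not rule it out. Barriers to selfing may weaken over hours, so a control can look negative at three hours. Evidence for that delay is limited, so recount both treatments at six hours, noting cleavage stages.

Only offspring genotypes will identify the sperm source.

1. Isolate embryos by the four-cell stage, before they fragment easily, and rear them for about 36 hours.
2. Genotype larvae, mothers and nearby gravid colonies at several hundred filtered SNPs.
3. Assign paternity with each mother included as a candidate father, allowing for genotyping error and unsampled fathers.
4. Check the assignments. Selfed larvae have only maternal alleles and retain about half their mother's heterozygous loci, while outcrossed larvae have alleles she lacks.
5. Multiply total fertilisation by the outcrossed fraction of larvae. That product is the contribution of other colonies.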